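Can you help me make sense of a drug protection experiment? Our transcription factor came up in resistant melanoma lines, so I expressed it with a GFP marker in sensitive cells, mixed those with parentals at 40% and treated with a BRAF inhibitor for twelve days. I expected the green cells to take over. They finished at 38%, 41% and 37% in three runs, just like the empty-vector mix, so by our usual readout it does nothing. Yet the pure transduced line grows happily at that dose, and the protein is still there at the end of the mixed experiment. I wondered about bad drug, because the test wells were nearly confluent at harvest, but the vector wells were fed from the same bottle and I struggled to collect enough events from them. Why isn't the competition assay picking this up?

Your transcription factor is probably protecting the parental cells too. A competition assay only detects relative advantage, and your test wells were nearly confluent while still about 60% parental. Those parentals grew in drug that suppressed the vector wells, so the effect is in the cell numbers.

Repeat with counting beads and report absolute green and nongreen counts, with and without drug. Then work out how protection spreads:

- A secreted factor is likeliest. Treat parentals with 48-hour conditioned medium from expressing or vector cells, mixed 1:1 with fresh medium and brought to the full drug dose. A transwell is better if the factor is unstable.
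- If neither transfers protection, suspect matrix or contact. Plate parentals on decellularized matrix from each line, and check whether survivors in mixed wells cluster around green cells.

Seeding at 1%, 5% and 10% green, at low density with frequent medium changes, may dilute the shared protection enough to reveal enrichment.

If the medium protects, check phospho-ERK and phospho-AKT in the recipients under drug. HGF and NRG1 are reasonable candidates, and a phospho-RTK array can tell you which receptor to try blocking.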